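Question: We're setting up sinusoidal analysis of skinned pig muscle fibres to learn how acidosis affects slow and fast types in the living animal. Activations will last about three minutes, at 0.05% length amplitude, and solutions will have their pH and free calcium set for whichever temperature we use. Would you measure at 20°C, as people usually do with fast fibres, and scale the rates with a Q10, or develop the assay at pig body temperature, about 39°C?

Best answer: Most people would warn you that buffer pH shifts with temperature, but you're already setting it for each bath. I'd look at the assumption behind the detour, which is that direct measurement would destroy the sample. Limits like that get established with one way of holding and loading a specimen, and are later quoted as properties of the specimen itself. People with milder methods then work around an obstacle that they may not have.

Warm fast fibres probably suffer largely through their attachments and through being shortened or stretched, which your assay barely does. The workaround is also risky. In human MHC IIA fibres, acidosis with high phosphate lowers rates at 25°C and raises them at 37°C. Multiplying everything by one Q10 could never recover such a reversal.

Try the warm assay first. Human MHC I and IIA fibres both hold up for about three minutes at 37°C, with just 3–5% excluded, provided that the ends are glutaraldehyde-fixed, the first activation is at 15°C, and length changes stay tiny. Copy the whole package, since nobody can yet say which part matters most, and warm the fibres in relaxing solution over 1–2 minutes.

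Another species and two extra degrees make this a reasonable bet only. Pilot it, count fibres that fit badly or drop more than 10% in tension, type the failures too, and let those counts decide how many spares you need.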